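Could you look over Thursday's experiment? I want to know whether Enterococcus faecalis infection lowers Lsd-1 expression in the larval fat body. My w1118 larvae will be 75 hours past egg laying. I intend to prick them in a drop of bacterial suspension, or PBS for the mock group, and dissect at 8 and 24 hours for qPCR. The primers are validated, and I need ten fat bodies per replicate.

A larva's body is under pressure, and a puncture made in PBS regularly lets gut and fat body burst out. Expect the same in your suspension, however careful you are. You would lose animals and damage the source of your RNA, so do the pricking under mineral oil.

Dip rinsed larvae briefly in E. faecalis at an OD600 of 10 in PBS, then move them into 50 µL of oil on about eight parafilm sheets. Mock and unwounded larvae go straight into clean oil. Pierce the side of abdominal segment 7 or 8 with a tungsten tip of about 1 µm. Leave all three groups in oil on ice for ten minutes before feeding them.

Discard larvae with protruding tissue, and dissect wounded ones only if they bear a melanized clot. Collect both controls at both times, since injury alone can shift lipid metabolism transcripts. Verify infection by comparing 16S rRNA, normalized to a host transcript, with uninfected larvae.

Support for oil is only qualitative, so count extrusions and next-day survivors in a rehearsal before Thursday.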